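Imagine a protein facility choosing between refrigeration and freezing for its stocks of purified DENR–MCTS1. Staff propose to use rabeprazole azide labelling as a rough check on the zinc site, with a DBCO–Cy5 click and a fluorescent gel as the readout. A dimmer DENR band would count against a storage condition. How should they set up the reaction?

Start from what makes the band:

DENR fluorescence ≈ probe captured − probe subsequently lost + dye bound directly.

Capture depends on the zinc site, so it is the term we want. Loss plausibly comes from free thiols attacking the probe's disulfide. Direct dye binding also involves free thiols. An uncapped sample can therefore look faint even when the stock is good.

Capping with N-ethylmaleimide (NEM) addresses both unwanted terms, provided capture survives. It does, because zinc ligands are largely shielded from NEM yet remain reactive towards this probe. The result, so far assessed only qualitatively, is a more intense, more compact DENR band.

Hence combine at least 1 mM NEM with 2 µM probe for 10 minutes at room temperature, click with 1 µM dye for 2 hours, and run a non-reducing gel. Equalise exposure times, since NEM gradually displaces zinc.

Nothing in this argument shows that capping immediately afterwards would be too late. Using fresh complex, test NEM before, during, just after and absent, each with a dye blank. Assay the stocks with early NEM if it wins on strength and cleanliness, and with the immediate quench if it doesn't.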